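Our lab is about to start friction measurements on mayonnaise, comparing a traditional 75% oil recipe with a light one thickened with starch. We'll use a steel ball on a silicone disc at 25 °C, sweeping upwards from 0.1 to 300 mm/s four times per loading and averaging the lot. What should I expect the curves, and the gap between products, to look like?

Best answer: You'll be sending a fragile structure through the same contact four times. Where a measurement rearranges its sample for good, each pass inherits the damage from the previous one, and the average describes a mixture of states.

In processed cheese spreads, later sweeps tend to have a lower, narrower friction peak at low speed, probably because droplets coalesce into a surface film. The amount depends on the formulation. Mayonnaise is also a semi-solid emulsion, so I'd suspect that your averages will understate friction and distort the gap, perhaps shrinking it. But egg yolk stabilises droplets differently, and your contact differs, so I can't give a size or say which recipe will move more.

You can find out from the same runs. Use a fresh aliquot for each replicate, rest it for a fixed time, and don't run it in. Average across aliquots separately for each sweep number. If the emulsion is stable, you should see little fall in the peak, no narrowing, and no local dip in individual first sweeps. If it drifts, try a stable Newtonian oil on a fresh disc, where similar drift would point to the surfaces.

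Unless that control shows that only the surfaces change, report the mean first sweep as each mayonnaise's Stribeck curve, and present the later sweeps as its response to shear.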